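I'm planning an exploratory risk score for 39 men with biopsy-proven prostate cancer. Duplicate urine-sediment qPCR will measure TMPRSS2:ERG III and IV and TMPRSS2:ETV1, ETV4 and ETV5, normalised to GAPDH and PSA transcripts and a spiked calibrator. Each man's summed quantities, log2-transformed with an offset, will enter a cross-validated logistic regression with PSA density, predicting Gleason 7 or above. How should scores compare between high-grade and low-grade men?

Your score depends on how well a tissue marker carries over to urine. Fusion qPCR in tumour tissue relies on having plenty of tumour RNA, whereas sediment contains a variable, often small, prostate contribution among urothelial cells and leukocytes. GAPDH alone would not correct for that, but your PSA transcript measurement addresses it, provided samples with almost none are treated as uninformative. The normalised signal then reflects fusion-bearing cells relative to the prostate material shed, which plausibly rises with tumour burden.

Using that signal to predict grade also assumes the tumour carries a fusion, and only about half do. Fusion status itself is a weak guide to grade, so some high-grade men will sit at your offset while some low-grade men give strong signals. This limits the fusion term, but it is unlikely to reverse the combined score, because PSA density tends to rise with grade regardless of fusion status.

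Summing could give extra weight to men with several transcripts, especially as ERG III and IV can come from one rearrangement. However, two equal signals add only one log2 unit over either alone, and even five add only about 2.3, whereas urinary quantities are likely to span orders of magnitude. The ETV fusions are uncommon, so the dominant ERG transcript will usually set the sum. Substantial distortion would need many men with several comparably abundant fusions, which is unlikely. Summing also spares you from fitting five coefficients to 39 men.

You should expect higher scores on average in men with Gleason 7 or above, with considerable overlap and a cross-validated separation that may be modest. The plan is reasonable for an exploratory score. PSA density may supply much of the discrimination, so compare against PSA density alone in the same folds before crediting the fusions with added value.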